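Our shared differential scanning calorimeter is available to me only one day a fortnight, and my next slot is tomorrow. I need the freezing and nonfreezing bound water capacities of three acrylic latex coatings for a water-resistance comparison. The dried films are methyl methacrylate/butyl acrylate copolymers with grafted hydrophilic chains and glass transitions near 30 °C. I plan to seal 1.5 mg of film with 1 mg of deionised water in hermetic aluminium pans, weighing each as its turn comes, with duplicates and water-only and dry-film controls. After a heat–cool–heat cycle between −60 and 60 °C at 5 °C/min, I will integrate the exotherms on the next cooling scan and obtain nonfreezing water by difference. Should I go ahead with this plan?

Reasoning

Nonfreezing water comes from a subtraction, so any evaporated water would be counted as bound. Hermetic pans should prevent that, and a milligram of water releases roughly 300 millijoules on freezing, which is ample signal. Supercooling shifts the exotherms and lowers the latent heat, but that can be handled in the analysis, helped by the water-only control.

A capacity, however, requires a saturated film, and each film would first meet water minutes before its scan. Water must diffuse inward, hydrate the grafted chains and push the surrounding polymer aside. With a glass transition near 30 °C, that polymer yields slowly at room temperature, softening as water enters. For an illustrative path of 100 micrometres and a diffusivity of 10⁻⁸ square centimetres per second, distance squared over diffusivity gives nearly three hours. Swelling in latex films can continue for days.

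Could the preliminary cycle finish the job? Each excursion from 30 to 60 °C and back takes twelve minutes, so the film gets only about twenty-four minutes in that range before the measured freezing. Warmth speeds uptake, but for much of the remaining time the polymer is glassy or the water frozen. Water still outside the film would freeze as bulk water, making the bound capacities too low. Worse, the three coatings may absorb at different rates, so their ranking could reflect speed of uptake. Duplicates with the same short exposure would agree and conceal this. I think incomplete hydration is a substantial risk, although I cannot tell how long these particular films need.

I would use tomorrow's slot, but weigh and seal all the pans today and hold them overnight at about 40 °C, above the glass transition, reweighing before scanning to exclude leaks. I would then keep the sealed pans and rescan them in a fortnight, accepting tomorrow's values as capacities only if the bound water has stopped increasing.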